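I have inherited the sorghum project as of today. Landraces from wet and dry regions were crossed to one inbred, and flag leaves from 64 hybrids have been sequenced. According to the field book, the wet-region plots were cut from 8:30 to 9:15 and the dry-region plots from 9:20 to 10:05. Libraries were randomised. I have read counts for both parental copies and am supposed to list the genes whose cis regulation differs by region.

Those times worry me. I would like to trust the inbred allele as an internal control, but it removes only what affects both copies proportionally. If one copy responds more to rising heat, the ratio drifts. A session this long could shift as many genes as region does, or more, though I have no firm figure for sorghum.

For linear drift, bias = slope × difference in mean collection time. My gap is about 50 minutes, and the bias could point either way. Randomising libraries did nothing about it.

Could I add order as a covariate? The groups never overlap, so I would be extrapolating. I will look for trends within each region, but flat lines would not clear the comparison.

I will therefore label this list confounded and request new tissue. We need wet and dry entries paired within randomised blocks and cut alternately, with time, order, team and position logged. Then I can fit precision-weighted log2(landrace/inbred) = region + block + team + cubic order within team, and report the order and region gene counts together.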